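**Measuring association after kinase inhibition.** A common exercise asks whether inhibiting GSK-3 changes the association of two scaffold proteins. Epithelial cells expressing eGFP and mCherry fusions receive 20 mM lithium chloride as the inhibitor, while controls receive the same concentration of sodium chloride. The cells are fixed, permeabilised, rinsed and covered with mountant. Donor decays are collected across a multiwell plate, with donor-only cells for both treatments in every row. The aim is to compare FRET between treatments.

Before interpreting lifetimes from inhibitor-treated cells, ask whether the inhibitor can supply photons. Some organic compounds can. Dynasore emits over a broad range and may linger in a fixed, washed specimen, where its rapid decay can be mistaken for efficient energy transfer. Giving the reference cells the same compound does not reliably help, because the proportion of added light differs from cell to cell.

The inhibitor in this exercise is lithium chloride, a simple salt that neither absorbs the blue excitation light nor fluoresces. The same is true of the control salt. There is no drug decay to mix with that of eGFP, and the standard analysis applies.

Fit the donor decays and obtain a mean lifetime for each well. Within each row and treatment, call the donor-only value τD and the value with acceptor τDA, then calculate E = 1 − τDA/τD. Working within rows allows for baseline differences across the plate. Compare the two treatments over independent replicates, and read a reproducible increase in E as increased energy transfer between the tagged scaffolds.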